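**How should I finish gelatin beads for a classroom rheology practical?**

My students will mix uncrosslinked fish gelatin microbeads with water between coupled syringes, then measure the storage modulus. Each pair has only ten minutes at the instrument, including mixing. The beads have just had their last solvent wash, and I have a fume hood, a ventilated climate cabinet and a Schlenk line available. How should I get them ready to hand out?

**Best answer:** Air-dry them in a thin, ventilated layer for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. Once the mass holds steady, cap the vials, with no final pump-down.

The Schlenk line looks harmless because it needs no heat, but high vacuum can make gelatin beads take up water several times more slowly. They stick together under shear only when their surfaces are hydrated, so your students could finish much of their mixing before the beads can bond.

Before class, put 20 µL of water on a little powder and look for it to vanish in about a second. Then rehearse with 400 mg of beads and 1.6 mL of water, using 100 cycles at one per second and excluding air. If any powder has already been on the line, give it an hour in water before the students mix it.

This advice rests on one porcine gelatin, and fish gelatin may behave differently. If yours stays weak even after soaking, look beyond hydration for the cause.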